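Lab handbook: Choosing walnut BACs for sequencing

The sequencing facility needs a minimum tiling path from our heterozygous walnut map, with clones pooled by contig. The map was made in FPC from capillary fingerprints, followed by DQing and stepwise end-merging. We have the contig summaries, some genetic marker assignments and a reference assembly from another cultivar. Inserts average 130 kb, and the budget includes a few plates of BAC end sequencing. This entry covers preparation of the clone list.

Check the contigs before picking paths, because a path across a false join puts unrelated regions into one pool under one location.

1. Divide each contig's questionable (Q) clone count by its total clone count, and sort from highest to lowest. Hold back those above about 20%, or twice the map average, discounting tiny contigs with one Q. This step matters most. The DQer only repeats assembly more strictly, so strongly supported false joins from the first build can remain, Q clones included. Reviewing weak merges would not find them.

2. Add contigs with markers from different linkage groups. Give priority to those that are also Q-rich, since a marker conflict alone often comes from one stray clone.

3. Reserve wells for random low-Q contigs and late merges, as these can also be wrong.

4. End-sequence clones along each selected contig, mask repeats and align to the reference. Keep unambiguous, consistently oriented pairs within about 260 kb, twice our mean insert, to limit misleading placements.

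5. Declare a chimera when one chromosome anchors at least two clones and another anchors at least two more. Inspect distant clusters within a chromosome too, because that rule overlooks them. A high Q fraction alone is insufficient.

6. Remove a lone discordant clone or correct its marker, keeping the contig. Do not break contigs over apparent duplications that align to one interval, since these can be allelic.

7. Rebuild confirmed chimeras more strictly, but expect most to hold even at 1e-60. Split those manually according to the anchors, and check that every piece maps to one region.

8. Compare confirmation rates in the high-Q and random sets. The threshold has thin support and labs report mixed results, so adjust it or search more widely if the rates are similar.

9. Pick paths from the corrected map, giving each separated piece its own pool so that it is assembled independently.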